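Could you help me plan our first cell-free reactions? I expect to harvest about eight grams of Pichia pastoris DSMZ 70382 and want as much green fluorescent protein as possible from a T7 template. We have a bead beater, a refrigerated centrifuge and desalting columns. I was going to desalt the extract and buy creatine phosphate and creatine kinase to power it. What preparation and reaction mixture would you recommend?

Leave the extract crude and buy fructose-1,6-bisphosphate (FBP). Creatine phosphate is the expected winner in desalted lysate, but FBP gives about twice its yield in crude lysate and saves you the column and kinase.

Resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Beat them cold with 0.5 mm zirconia beads, initially for two 15-second cycles. Spin at 1,500 g for five minutes, then spin the supernatant at 8,000 g for ten. Add yeast tRNA to 5 µg/mL and RNase inhibitor to 150 U/mL.

Combine your template and T7 RNA polymerase with 35% lysate, 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 141.5 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates, 0.1 mM amino acids, 0.25 mM spermidine, 5 µM polyG and 1 mM DTT.

NAD lowers yield, and cyclic AMP and phosphate give no detectable gain, so keep all three out of your mixture.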